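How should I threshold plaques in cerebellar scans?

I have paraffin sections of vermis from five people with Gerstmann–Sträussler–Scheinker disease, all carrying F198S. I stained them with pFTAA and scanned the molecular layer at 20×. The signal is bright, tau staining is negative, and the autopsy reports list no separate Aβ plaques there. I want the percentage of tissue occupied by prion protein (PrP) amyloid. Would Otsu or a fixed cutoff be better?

F198S cerebellum stained with pFTAA is the concern. This dye can leave genuine PrP cores dark while lighting a rim that is probably Aβ, even without tau or separate Aβ plaques. Either threshold could measure the wrong protein.

Stain neighbouring sections with thioflavin S, a mid-region PrP antibody and an Aβ antibody. Outline thioflavin-positive, PrP-positive cores, exclude Aβ rims, and report 100 × core area / sampled tissue area. The evidence is limited, so check your own scans for dark centres where thioflavin shows cores.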